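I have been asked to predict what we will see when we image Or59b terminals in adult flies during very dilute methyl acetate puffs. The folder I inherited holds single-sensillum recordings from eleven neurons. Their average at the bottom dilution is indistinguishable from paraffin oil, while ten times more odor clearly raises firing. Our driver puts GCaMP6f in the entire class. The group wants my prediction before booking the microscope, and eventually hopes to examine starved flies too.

I should predict a small terminal response and keep the bottom dilution in the series. Those recordings sample eleven cells altogether, whereas each fly will give me dozens of axons on every puff. That pooling can more than repay the optical noise.

To check the size, I'll take a plausible increase Δr from the electrode confidence interval and dose-response curve, measure the trial-to-trial standard deviation σ, and calculate d′ = Δr√N/σ for N axons. If Δr/σ were 0.4, twenty-five axons would give 2. That is a ceiling, since shared fluctuations and imaging noise both cut into it.

I'll outline all the labeled terminals as one region, average ΔF/F over repeats in each fly, and look for a signal that beats oil and climbs with dose. Projection neuron responses would strengthen the case. The supporting evidence is narrow, so I'll bracket the threshold on our rig.

The starvation work will need its own spike dose-response curves. Modulation at the terminals could alter calcium while receptor sensitivity stays the same.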